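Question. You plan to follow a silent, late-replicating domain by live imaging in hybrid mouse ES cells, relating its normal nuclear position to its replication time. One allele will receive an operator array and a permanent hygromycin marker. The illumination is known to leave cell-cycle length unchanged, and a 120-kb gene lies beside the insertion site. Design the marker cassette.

Model answer. Light damage is the obvious concern, but this illumination does not slow the cycle. Less obviously, labelling the domain installs a transcription unit in otherwise quiet chromatin. A label with activity of its own can alter what it reports. Here the marker could bring replication forward, probably through elongation, and we would describe an engineered state as the domain's normal behaviour.

Which promoter is least disruptive has to be learned empirically. Mouse PGK, despite its mild reputation, can advance a late locus even with a 2-kb transcript. Human PGK seldom changes timing, provided its transcript is short.

Use sequence-verified human PGK, end the marker with a polyA signal, and face it away from the 120-kb gene. Look for readthrough by allele-resolved nascent RNA sequencing. Before imaging, compare cassette-only and fully tagged lines with parental cells by Repli-seq. The difference between homologs should be unchanged. If the cassette moves it, remove or rebuild the cassette.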